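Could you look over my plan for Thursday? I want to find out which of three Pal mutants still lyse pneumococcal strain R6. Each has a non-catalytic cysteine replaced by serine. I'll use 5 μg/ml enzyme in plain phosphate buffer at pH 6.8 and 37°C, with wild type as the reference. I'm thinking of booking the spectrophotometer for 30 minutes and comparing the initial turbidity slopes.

Book three hours. Without reductant, these mutants barely change turbidity for an hour or more and then clear the cells rapidly. At least one kills about as well as wild type by three hours, yet your initial slopes would make it look inactive. Wild type starts promptly, so don't time the run by it.

Read an enzyme-free cuvette throughout, because R6 loses turbidity by itself, and look for a drop well below that trace. Fit each completed curve to a Boltzmann sigmoid, then give every mutant two numbers: its lag and its maximal rate.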